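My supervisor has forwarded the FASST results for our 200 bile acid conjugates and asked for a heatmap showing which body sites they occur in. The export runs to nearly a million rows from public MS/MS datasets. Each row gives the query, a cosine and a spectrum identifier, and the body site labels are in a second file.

These scores come from simplified spectra, which may lack the peaks that would rule out a match. My conjugates share fragments, so most rows could fail on raw data, and browsing mirror plots won't weed them out. Before counting, I'll pull the original scan for every hit and recompute Σ(aᵢbᵢ)/√(Σa² × Σb²) on consistently scaled intensities. The numerator takes peaks paired one-to-one within 0.02 Da, and the denominator takes all peaks. Only retrieved hits that still exceed 0.7, with at least three matched ions, go into the heatmap.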